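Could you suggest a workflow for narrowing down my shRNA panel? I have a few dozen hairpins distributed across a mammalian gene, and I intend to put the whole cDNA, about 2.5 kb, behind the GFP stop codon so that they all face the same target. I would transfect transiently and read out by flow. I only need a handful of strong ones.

Make several short reporters instead, each holding about 400–650 bp. A 2.5 kb insert can hide good hairpins by underreporting their activity, and those aimed farthest from GFP tend to suffer most, even though the plasmid is identical.

Start by mapping your sites and skipping empty regions. Draw boundaries that put sites near GFP, leave a few dozen bases around each, and include a shared target in adjacent pieces. Insert the pieces separately, facing forward, just after the stop codon in the same vector.

Deliver each hairpin with its corresponding reporter and an untargeted red plasmid. Every reporter needs its own non-targeting and empty-vector samples. Two days later, score each colour as percent positive times geometric mean intensity. Calculate 100 × [1 − (G/G₀)/(R/R₀)], using green and red scores over their matching empty-vector values. Shortlist hairpins exceeding about 75% with little change in red.

These sizes come from limited work in HEK293 cells, so check your own scores against distance and across overlaps. Move doubtful sites nearer GFP and retest, then confirm the shortlist on endogenous mRNA.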